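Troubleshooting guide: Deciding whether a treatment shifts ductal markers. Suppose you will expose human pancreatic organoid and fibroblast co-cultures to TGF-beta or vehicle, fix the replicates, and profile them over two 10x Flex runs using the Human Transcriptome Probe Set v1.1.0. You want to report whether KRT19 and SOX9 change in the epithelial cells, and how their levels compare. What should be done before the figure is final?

Compare the treatment fold change probe by probe for each well-detected marker. In these cultures, nearly all the counts for even a highly expressed gene can come from a single probe, and the summed gene matrix will look perfectly normal.

Use the raw probe-by-barcode matrix. Combine each probe's counts by cell type and sample, retaining the fibroblasts as cells that should lack KRT19. Examine the totals first and the normalized fold changes second.

If the fold changes agree, stay with the default sums. A fixed difference in detection drops out of the ratio.

If they disagree by more than the replicates do, validate with another assay, such as RT-qPCR on sorted cells. Do the same if weak probes are too sparse to interpret or negative cells carry signal clearly beyond ambient background.

If the figure claims that one marker outnumbers the other, confirm that separately. Equal detection across genes is not assured by balanced probes or by filtering.

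If you prefer to filter, the procedure is usable, though not proven more accurate. Find every probe's mean raw count across all cells, counting zeros. Exclude any below 20% of the best mean for that gene. Average what remains for each gene in each cell, then normalize. Losing about 30% of probes is expected, and counting noise in barely detected genes may explain part of that. Redo the treatment comparison with sums and look at individual probes wherever the answers part ways. Both methods lean on the dominant probe, so their agreement does not validate it.

If the two runs retain different probes, begin by trying a single list for both. If a model rejects fractional averages, supply the integer sums.

If you are asked why the probes differ, say that efficiency is the probable explanation but is untested, with isoform use and cross-binding still possible. Finalize the figure using sums that pass the check and independent measurements for the remaining claims.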